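Thin tubules can carry cargo out of the Golgi, the cell's dispatch centre, even when the sorting factor AP-1 is missing. Labelled cargo then leaves at normal speed, and AP-1 looks dispensable. Its role emerges when the microtubules supporting those tubules are also disrupted.

Similarly, a fragment of the protein Alix grips its partner Gag at two sites. A mutation can break one grip while the proteins still come down together in a binding test, so the damage goes unseen. In both cases, a surviving alternative sustains the measurement.

**Practice problem**

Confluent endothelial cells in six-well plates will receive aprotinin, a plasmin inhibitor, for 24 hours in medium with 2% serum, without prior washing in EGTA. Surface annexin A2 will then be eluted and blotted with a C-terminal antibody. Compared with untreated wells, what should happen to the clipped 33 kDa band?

Once more, a single route is blocked and only the result is scored, so any alternative will conceal the loss.

| Case | Disabled | Remaining | Readout |
|---|---|---|---|
| Golgi | AP-1 | Tubules | Cargo exit |
| Alix | One contact | Other contact | Binding |
| Annexin A2 | Plasmin | Another protease | 33 kDa band |

Expect the band to change very little, which invites the mistaken verdict that plasmin cannot cut here. These cultures contain a chymotrypsin-like activity, probably serum-derived, that makes most of the fragment. Plasmin's product is so close in size that one band can hide both, and either enzyme keeps cutting when the other is inhibited.

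To preserve the 36 kDa protein, first strip with 10 mM EGTA for 20 minutes at 4°C. Then culture with 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin, comparing against each alone and neither.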